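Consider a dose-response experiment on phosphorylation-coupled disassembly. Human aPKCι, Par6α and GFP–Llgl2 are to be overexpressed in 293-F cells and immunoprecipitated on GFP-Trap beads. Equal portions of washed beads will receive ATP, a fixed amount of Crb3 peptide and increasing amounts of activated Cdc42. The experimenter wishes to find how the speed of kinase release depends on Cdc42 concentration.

A stimulator can be titrated only if the unstimulated reaction is slow. This complex fails that requirement as isolated, because ATP alone liberates some 80% of its aPKC–Par6 within minutes. All doses then give much the same answer.

The remedy is to preload with Mg-ADP, which suppresses ATP-driven release in a way that the regulators overcome. Incubate the beads at 16 °C with 10 µM ADP in 10 mM MgCl2. Then add 100 µM Crb3 peptide, 100 µM GTPγS, the chosen amount of Cdc42 Q61L and 100 µM ATP. At 1.4 µM Cdc42, release is complete in about 15 minutes, so sample earlier as well to distinguish the higher doses. These are workable conditions rather than a proven optimum.

The regulators are thought to hasten a slow departure of ADP, but the blot records only dissociation and cannot confirm that mechanism.

Before titrating, compare mock-treated and preloaded beads in ATP, with and without regulators, at 2.5 and 15 minutes. Where ADP prevents the rapid loss and regulators restore release, preload the entire dose series.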